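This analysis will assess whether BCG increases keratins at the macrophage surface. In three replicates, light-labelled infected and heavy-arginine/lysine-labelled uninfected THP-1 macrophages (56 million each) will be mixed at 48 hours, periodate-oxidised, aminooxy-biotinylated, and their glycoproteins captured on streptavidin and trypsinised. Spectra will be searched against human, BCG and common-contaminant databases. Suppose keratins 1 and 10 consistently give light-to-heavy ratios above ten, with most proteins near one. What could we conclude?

I'll follow the keratin from its possible sources to the ratio. Anything made by the uninfected macrophages is heavy, and anything made by the infected ones is light. Once the cells are mixed, losses during oxidation, biotinylation and capture should affect both forms alike. Most proteins sitting near one tells me that mixing and labelling worked.

But light keratin has another source. Keratins 1 and 10 are the characteristic pair of the outer epidermis, abundant in skin flakes and dust, and are not expected in quantity in macrophages. Whatever enters from hands, tubes or reagents is entirely light, so it is counted as coming from the infected cells.

Would the capture leave it behind? Washing removes much of it, but some sticks to beads, and anything entering during digestion bypasses the selection altogether. Meanwhile, cellular keratins are mainly cytoskeletal and poor candidates for capture through surface sialic acids. With almost no heavy keratin in the denominator, even a trace of skin could give a ratio above ten. Routine contamination is ample, and it would recur in all three replicates.

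At the search, skin keratin and macrophage keratin give identical peptide sequences. The contaminant database can flag these proteins but cannot tell me where they came from. The well-behaved bulk ratios don't help either, because skin contributes little to those proteins.

So I couldn't conclude that BCG increases surface keratins. The likeliest reading is skin contamination. I'd swap the labels and process a cell-free blank alongside. A real increase would become heavy-dominant when the infected cells are heavy, whereas contamination would stay light. A heavy-only sample and a no-periodate control would further expose outside keratin and nonspecific capture. Only if the ratio reversed would I go on to confirm surface location by staining intact, viable cells.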